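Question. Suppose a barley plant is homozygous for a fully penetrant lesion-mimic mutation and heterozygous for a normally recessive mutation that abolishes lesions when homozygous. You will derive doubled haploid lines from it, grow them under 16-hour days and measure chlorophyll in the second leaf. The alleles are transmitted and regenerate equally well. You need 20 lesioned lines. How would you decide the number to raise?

Model answer. Linkage between the loci is no concern, since every gamete carries the lesion mutation.

Predicting lesions in a segregating population usually requires knowing the suppressor's dominance, which can change with trait and background. In Arabidopsis atips1, one copy of the normally recessive sid2 prevents lesions, probably by holding a signal below a threshold. Selfing consequently gives one quarter lesioned plants instead of three quarters.

That surprise requires heterozygotes, and doubled haploids include none. Each line has either two functional copies or two defective ones, so the effect of a single copy never enters the calculation.

Use the ordinary 1:1 expectation. Forty lines give 20 lesioned ones on average, and about 56 give at least that many with roughly 97.5% confidence. Raise 56 and select the lesioned lines by eye.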